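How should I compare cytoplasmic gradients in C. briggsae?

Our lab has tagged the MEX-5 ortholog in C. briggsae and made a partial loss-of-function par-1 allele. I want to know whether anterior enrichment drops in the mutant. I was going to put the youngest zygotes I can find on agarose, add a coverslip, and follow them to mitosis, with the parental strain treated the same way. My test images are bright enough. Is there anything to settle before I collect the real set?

Settle how old the embryos must be when the coverslip goes on. Even gentle mounts squeeze them, and weak polarizers squeezed during polarity establishment can give erratic gradients. Your parental strain may tolerate this, so matching the handling is no guarantee.

Leave that period to happen inside the mother. Dissect in M9, mount straight onto a waiting 2% agarose pad, and check immediately in transmitted light. For both strains, take only zygotes whose maternal pronucleus had already started toward the paternal one at coverslip contact, or older ones not past your measurement stage. Seeing two pronuclei is insufficient. If everything is too young or ambiguous, dissect again instead of waiting.

Take midplane images at nuclear envelope breakdown. Subtract untagged-embryo background from the means of fixed anterior and posterior windows, then divide anterior by posterior.

This advice comes from one C. elegans par-1 mutant, and I don't know that it transfers to briggsae. It is cheap, though, and you can check by mounting a separate batch early and comparing means and scatter at the same landmark.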